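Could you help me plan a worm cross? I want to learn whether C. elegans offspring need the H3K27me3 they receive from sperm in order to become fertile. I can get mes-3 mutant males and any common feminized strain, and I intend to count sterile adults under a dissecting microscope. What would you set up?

Most people would start with fog-2 females at 20 °C, but that risks a false negative. The sterility reportedly needs mothers that are both mes-3/+ and fem-2(ts), so the feminizing mutation is part of the test.

Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C as the source of both parents. Put L4 hermaphrodites at 24 °C, collect their green, feminized daughters, and check that these cannot self. Mate them to non-green males raised at 15 °C, using green brothers as control fathers. Keep the matings and offspring at 15 °C. Count sterile adult hermaphrodites in three or more independent experiments, comparing fathers within each offspring genotype.

Unmarked sperm should leave even the heterozygotes mostly sterile. If another design gives fertile worms, run this one beside it before invoking zygotic MES-3.

The evidence for the maternal requirement is thin. Once your cross works, you can check it by changing only the feminizing mutation, and then test rearing temperature separately. Report maternal genotype and temperatures either way, since the answer may not hold for wild-type worms.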